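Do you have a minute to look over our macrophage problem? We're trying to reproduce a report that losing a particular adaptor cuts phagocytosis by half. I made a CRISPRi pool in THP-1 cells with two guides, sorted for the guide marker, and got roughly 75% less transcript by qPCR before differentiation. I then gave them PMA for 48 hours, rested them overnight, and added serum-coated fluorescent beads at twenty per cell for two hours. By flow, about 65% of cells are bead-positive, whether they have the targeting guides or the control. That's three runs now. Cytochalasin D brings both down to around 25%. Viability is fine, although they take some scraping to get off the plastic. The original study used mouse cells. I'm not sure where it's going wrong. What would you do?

I'd first suspect that the assay is saturated, since twenty beads per cell for two hours could hide a halved uptake rate.

1. Try two and five beads per cell for 15, 30 and 60 minutes, scoring beads per cell too.
2. Exclude surface beads, which probably explain the 25% with cytochalasin. Counterstain their coating without permeabilising, include a 4°C control and lift with Accutase.
3. Alongside that run, check knockdown after PMA, ideally by western. CRISPRi can weaken with differentiation, and the remaining protein may suffice. If much remains, make a knockout.
4. Match the paper's particle and opsonin, because serum may engage receptors that bypass your adaptor.

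If a knockout still behaves normally under those conditions, test the original mouse cell type, as the requirement may differ.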